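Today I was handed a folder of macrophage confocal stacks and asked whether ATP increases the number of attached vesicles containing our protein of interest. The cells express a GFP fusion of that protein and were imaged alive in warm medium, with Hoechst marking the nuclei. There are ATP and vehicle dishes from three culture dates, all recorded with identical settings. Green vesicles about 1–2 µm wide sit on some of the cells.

I will count the green vesicles directly from these stacks, applying one size and brightness threshold to both treatments.

Could sample preparation have removed some? That happens when fixed cells are opened with detergent to let antibodies reach vesicle contents. A mixture of 0.01% SDS and 0.004% Triton X-100 is enough to dislodge them, and even staining after 0.0015% SDS and 0.0006% Triton may sacrifice about half. But these cells were alive and supplied their own fluorescence. They never underwent permeabilization or antibody washes, so I have no staining loss to allow for.

After hiding the treatment labels, I will mark attached GFP-positive bodies wider than 0.5 µm, checking adjacent slices for duplicates and leaving out any with Hoechst-positive nuclear fragments. Cells without vesicles stay in the denominator. Because cells secrete at different moments, I will tabulate the percentage bearing vesicles alongside the average per cell. Then I will compare ATP with vehicle within each culture date and report the unadjusted values as attached, GFP-positive vesicles at the time of imaging.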